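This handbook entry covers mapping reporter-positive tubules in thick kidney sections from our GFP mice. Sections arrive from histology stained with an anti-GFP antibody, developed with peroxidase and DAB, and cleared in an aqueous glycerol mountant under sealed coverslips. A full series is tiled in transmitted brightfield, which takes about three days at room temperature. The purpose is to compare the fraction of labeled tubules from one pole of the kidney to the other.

The usual approach is to scan in order in ordinary mountant, which can mislead when the signal is GFP's own fluorescence. That signal declines with light and time, so late tiles look sparsely labeled, and such runs benefit from 1% (w/w) EDTP (Quadrol) in the medium and bath. Here, however, the camera records a stable brown DAB deposit. Whether the GFP still fluoresces is irrelevant, so follow the standard procedure.

1. Leave the sections in their present mountant, because the deposit needs no protective additive during a three-day scan.
2. Inspect the coverslip seals, because drying and bubbles obscure tubules.
3. Set Köhler illumination and record a blank field, so that uneven lighting can be corrected.
4. Scan in anatomical order with fixed exposure and white balance, so that sections remain comparable.
5. Set the scoring threshold using a reporter-negative kidney stained alongside, because kidney can give background staining.
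6. Divide positive tubules by total tubules in each section, which allows for differences in section size. No correction for acquisition time is needed.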